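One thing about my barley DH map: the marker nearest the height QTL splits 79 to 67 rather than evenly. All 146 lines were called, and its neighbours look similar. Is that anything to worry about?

No, that's a perfectly ordinary 1:1 split. With 146 lines you expect 73 in each class, with a standard deviation of about six, so you're just one standard deviation out. Chi-square is 0.99 on one degree of freedom (P about 0.32), meaning chance alone gives a split this uneven roughly a third of the time. You'd need about 85 to 61 to reach even the 5% threshold, and across a whole map some markers will pass that by luck.

The neighbours look similar because they're linked: most lines inherited that whole stretch from one parent or the other, so the counts move together. That is what sound genotyping should look like.

The imbalance costs you essentially no power and doesn't bias the estimated height effect, so keep the marker and all the lines, and carry on with the QTL analysis as planned.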